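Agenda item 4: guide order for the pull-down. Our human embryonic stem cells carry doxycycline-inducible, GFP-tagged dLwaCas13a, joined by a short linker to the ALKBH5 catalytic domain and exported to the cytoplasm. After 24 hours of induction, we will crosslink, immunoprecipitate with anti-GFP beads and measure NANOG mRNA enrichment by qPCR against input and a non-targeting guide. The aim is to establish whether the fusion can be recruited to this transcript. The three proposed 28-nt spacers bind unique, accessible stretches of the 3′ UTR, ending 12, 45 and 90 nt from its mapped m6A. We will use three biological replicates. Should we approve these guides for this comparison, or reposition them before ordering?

My eye goes first to the distances, because a demethylase on a short linker may reach a site 12 nt away much better than one 90 nt away. But I am measuring whether NANOG mRNA comes down with the fusion, and that depends on the spacer pairing with its target. The catalytic domain need never touch the m6A. Unique, accessible sites and 28-nt spacers suit LwaCas13a, and the cytoplasmic fusion is in the same compartment as the mature message.

What else separates the targeting cells from the non-targeting ones over those 24 hours? If a guide does bring about demethylation, or simply covers a regulatory element, NANOG abundance could shift. That would distort raw recovery, but each pull-down is compared with its own input, which accounts for the amount available. Doxycycline exposure and the burden of expressing the fusion are common to both groups.

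I also wonder about what they share. ALKBH5 has some affinity for RNA, and crosslinking can trap chance contacts or material that sticks to beads. Those contributions should appear with the non-targeting guide too, so enrichment above it still means guide-dependent association. Could complexes instead form after lysis and flatter every targeting guide? Crosslinking in intact cells, followed by dilution and washing, favours existing contacts, and I see nothing particular here that makes reassociation a likely explanation.

The nearest guide might compete with a reader protein sitting on the m6A. If so, I still have two more distant sites, which makes the spread useful. Three biological replicates should reveal substantial enrichment, even if they cannot finely rank the guides, and ranking is not the aim.

I would approve all three guides and order them at their proposed positions. I am confident that this comparison is a sound test of recruitment to NANOG mRNA, and moving them relative to the m6A would not improve it.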